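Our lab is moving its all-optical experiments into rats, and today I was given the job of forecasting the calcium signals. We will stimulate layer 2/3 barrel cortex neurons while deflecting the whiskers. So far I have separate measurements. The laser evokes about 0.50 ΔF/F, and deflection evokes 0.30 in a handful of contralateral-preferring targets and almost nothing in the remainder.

I need two forecasts, because sensory inhibition tends to leave its net deficit in cells that the stimulus drives poorly. My strongly driven handful gets straight addition, 0.50 + 0.30 = 0.80, and trimming that for inhibition would probably undersell them. Untuned or ipsilateral-preferring targets get the sum minus about 0.1, or roughly 0.40. I am borrowing this pattern from mice, and it may differ in rats. I will interleave laser, whisker, joint and blank trials, then subtract each class's joint response from its summed separate responses to find our actual deficit.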